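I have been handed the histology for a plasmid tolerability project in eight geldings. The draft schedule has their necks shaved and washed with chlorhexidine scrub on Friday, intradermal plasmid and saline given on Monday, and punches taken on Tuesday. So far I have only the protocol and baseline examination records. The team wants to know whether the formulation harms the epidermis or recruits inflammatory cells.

That weekend of rest worries me. Four days after shaving and scrubbing, a healthy-looking neck can still carry microscopic ulcers and perivascular inflammation. My saline sections could be missing the very epidermis I need for comparison, hiding any harm from the plasmid.

My first request will therefore be gentle clipping, with the razor held back until immediately before the punches. Inflammation should have little time to develop. I cannot call that a proven fix, so I want pilot biopsies first.

Every injection site must get identical handling, including local anaesthetic. I also need a prepared site without injection and an untouched site, plus some geldings given vehicle alone, since a systemic response could raise counts at saline sites.

I will score coded slides separately for epidermis, papillary dermis and reticular dermis. For recruitment, I will average calprotectin-positive cells over five random fields per dermal layer, avoiding epithelium, and compare within horses.

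Only ulceration beyond the prepared controls will count against the plasmid. If everything is equally ulcerated, I must report epidermal safety as undetermined.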